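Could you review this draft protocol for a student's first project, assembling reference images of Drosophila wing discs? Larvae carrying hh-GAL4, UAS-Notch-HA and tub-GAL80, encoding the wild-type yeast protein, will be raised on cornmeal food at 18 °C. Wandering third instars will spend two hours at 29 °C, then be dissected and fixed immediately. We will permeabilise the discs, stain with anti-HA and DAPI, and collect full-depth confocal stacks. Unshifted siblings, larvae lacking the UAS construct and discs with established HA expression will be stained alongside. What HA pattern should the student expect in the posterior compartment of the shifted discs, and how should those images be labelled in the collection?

The expected pattern depends on whether the temperature shift releases GAL4. The hh-GAL4 driver makes GAL4 throughout the posterior compartment, but tub-GAL80 supplies its repressor in those same cells. Shifting from 18 °C to 29 °C relieves repression when the stock carries the temperature-sensitive variant, GAL80ts. You specify the wild-type protein, which comes from a yeast that grows happily at 30 °C and remains an effective repressor at 29 °C. UAS-Notch-HA should therefore stay essentially untranscribed, leaving no tagged protein to reach the membrane or endosomes.

Could signal arise some other way? GAL4 is more active in the warm, but tubulin-driven GAL80 normally suppresses it well, and two hours allows little accumulation from any slight escape. Endogenous Notch has no HA tag and will not be detected. Basal leak from the UAS insertion would also appear in unshifted siblings, while nonspecific staining would appear in larvae lacking the construct. A blank disc could reflect failed staining or a missed focal plane, but your established HA-positive discs and full-depth stacks cover both.

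The remaining risk comes when the images enter the collection. Filed as two-hour induction samples, they would suggest to later users that Notch-HA accumulates slowly or is rapidly degraded, when it was never induced. A longer shift would not change that.

The student should expect no posterior HA signal above background, with shifted discs resembling their unshifted siblings. Label them with the full genotype and “GAL4 repressed by wild-type GAL80; 2 h at 29 °C; uninduced negative reference”, adding the observed staining result. The protocol is fine for that purpose. If you intended to show induced Notch-HA, substitute tub-GAL80ts and run a short time course first, since derepression takes hours and two may well be too few.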